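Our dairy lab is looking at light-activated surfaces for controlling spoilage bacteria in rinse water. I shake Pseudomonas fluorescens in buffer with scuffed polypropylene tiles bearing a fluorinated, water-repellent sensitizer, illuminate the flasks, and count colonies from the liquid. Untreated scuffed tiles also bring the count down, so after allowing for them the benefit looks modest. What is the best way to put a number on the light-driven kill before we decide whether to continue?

Background loss in a liquid count depends on the surface that the cells actually meet. Scuffed plastic can hold many bacteria, whereas a hydrophobic fluorinated finish can hold very few. Your allowance for untreated tiles may therefore be erasing real killing.

Set up treated and untreated tiles in both clear and foil-wrapped flasks, with at least three of each combination. Keep scuffing, tile area, shaking, temperature and sampling times equal. Convert the counts to log reductions, log10(before / after).

Take the treated clear result minus the treated wrapped result. From this, deduct only the amount by which untreated clear exceeds untreated wrapped, which represents harm from the lamp. The remainder is your estimate, assuming independent losses. If the wrapped treated flasks hold steady and the untreated pair match, essentially the whole drop counts.

The adhesion evidence comes from a single E. coli strain on one coating, and Pseudomonas or milk residues could behave differently. Should the wrapped treated flasks lose many cells, dislodge and plate those on the tiles, then compare total survivors before deciding.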